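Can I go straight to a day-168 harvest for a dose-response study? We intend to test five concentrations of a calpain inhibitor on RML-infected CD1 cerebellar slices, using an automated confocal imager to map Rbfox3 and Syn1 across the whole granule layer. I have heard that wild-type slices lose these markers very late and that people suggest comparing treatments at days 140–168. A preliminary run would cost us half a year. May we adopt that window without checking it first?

No, run the pilot. You heard correctly about the delay: prions plateau at around eleven weeks in these slices, while both markers become detectably lower than in matched controls only at around twenty. The most plausible reason is that replication is no quicker than in a mouse and the damage takes further weeks to develop. An automated imager gives you no grounds to assume an earlier date.

Days 140–168 are a sensible opening attempt, but your concentration curve needs a loss that appears at your inoculum dose and can be reversed or prevented by treatment. Without that, a flat curve would tell you nothing about the inhibitor.

Titrate your stock and set up two preparations. In each, compare untreated infection, infection plus a known anti-prion drug, and uninfected homogenate at matching ages. Image stained area on days 84, 112, 140 and 168, weighting replicates towards the final pair. Don't wait for glia to signal the onset, as Iba1 rises after the neuronal markers drop and Gfap does not respond.

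Commit the five concentrations to day 168 once that run shows a deficit and its rescue.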